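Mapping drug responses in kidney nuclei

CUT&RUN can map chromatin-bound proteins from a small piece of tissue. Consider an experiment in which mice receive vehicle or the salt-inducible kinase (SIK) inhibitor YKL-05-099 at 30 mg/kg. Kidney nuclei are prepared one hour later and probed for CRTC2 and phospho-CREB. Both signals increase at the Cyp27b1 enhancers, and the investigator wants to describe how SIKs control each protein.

Such signals arise from the drug's action in the kidney together with any hormonal changes it provokes. SIK inhibition frees CRTC2, but YKL-05-099 can also raise parathyroid hormone (PTH), which drives CREB phosphorylation through protein kinase A. The response can rival a PTH injection, so reasoning from SIKs alone may miss it severalfold.

1. Measure serum PTH and the suppressor FGF23 from 30 minutes to 24 hours, including harvest. Normal calcium and phosphate cannot exclude a PTH rise. Reports of that rise are mixed, so check hours one to three yourself.
2. Compare matched vehicles, PTH, YKL-05-099, and an unrelated inhibitor such as SK-124. Verify that the latter recruits CRTC2 while leaving PTH unchanged.
3. Time each treatment separately. Enhancer phospho-CREB can peak half an hour after injected PTH and vanish by one hour.
4. Divide treated by vehicle normalized signal at each enhancer, checking raw counts for low baselines.

Effects common to both inhibitors are probably on-target. Those confined to PTH and the PTH-raising drug are probably indirect. Because potency and off-target activity may differ, confirm that PTH receptor blockade removes them.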